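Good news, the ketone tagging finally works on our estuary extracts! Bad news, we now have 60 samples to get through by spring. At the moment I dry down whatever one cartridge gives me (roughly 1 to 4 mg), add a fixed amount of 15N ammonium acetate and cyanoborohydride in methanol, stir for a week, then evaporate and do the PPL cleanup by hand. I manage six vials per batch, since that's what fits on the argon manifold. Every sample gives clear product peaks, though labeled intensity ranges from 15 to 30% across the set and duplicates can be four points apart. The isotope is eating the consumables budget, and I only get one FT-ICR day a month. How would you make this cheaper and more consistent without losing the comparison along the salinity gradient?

I'd use a small, fixed amount of carbon in every vial. Your reagent-to-sample ratio currently varies fourfold, which could distort the gradient, since too much reagent can lower labeling just as too little does. Measure DOC on a dried, redissolved aliquot of each extract, then try 0.25 mg C with a quarter of your usual solvent and reagents. This preserves reagent concentrations and cuts isotope use by 75%. Validate it first against your current recipe, using triplicates of river and marine extracts. The best dose may differ between materials, so include a lower and a higher one, and pick a single dose that labels both well.

Dispense from fresh stocks, because ammonium acetate is hygroscopic. Purge septum vials with argon, seal them and shake them off the manifold for the same week. Three batches of twenty samples become manageable, especially with a vacuum manifold for cleanup. Keep loading pH, washes and elution volumes fixed, and acidify in the hood because HCN is released.

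Randomize salinities across batches, each with a blank and duplicate pooled extracts. Freeze the cleaned products and run them over one or two FT-ICR days at matched carbon concentration, alongside untreated aliquots.

Inject one product three times as well. If it also varies by four points, work on the spray and ion accumulation before the chemistry. Some of the 15 to 30% range may be real, so don't optimize it away.

If money is still short, label fewer stations across the full gradient, or use unlabeled ammonium. Its products overlap with native nitrogen compounds, so accept only those whose product-to-precursor ratio clearly exceeds that in replicate reagent-free controls.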